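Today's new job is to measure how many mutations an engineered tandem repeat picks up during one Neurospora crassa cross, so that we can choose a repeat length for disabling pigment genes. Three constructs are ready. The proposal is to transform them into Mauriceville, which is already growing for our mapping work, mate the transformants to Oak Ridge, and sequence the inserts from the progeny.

I should put these constructs into a background proven to perform repeat-induced point mutation (RIP), checking each parent's rid sequence and piloting any untested stock. Mauriceville (FGSC2225) is a natural rid mutant with little RIP. The process precedes nuclear fusion, so I cannot count on Oak Ridge to rescue it, and every length could look useless. Any existing Mauriceville inserts need crossing into a proficient background, selection for functional rid, and another cross. Failure on engineered repeats is inferred from native ones, which I can check by trying one construct in both hosts.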